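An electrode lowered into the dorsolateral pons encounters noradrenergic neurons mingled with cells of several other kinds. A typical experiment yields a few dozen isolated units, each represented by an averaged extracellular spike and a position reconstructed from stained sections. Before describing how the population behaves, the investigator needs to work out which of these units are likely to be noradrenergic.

The most useful waveform clue is a disproportionately late trough. Absolute widths overlap between cell types, and putative noradrenergic spikes often have no notch. With the main peak upward, measure from onset to the baseline crossing after the peak (D2), and from onset to the following trough (D3). Dividing D3 by D2 cancels uniform stretching, leaving ordinary spikes near 1.5. Cells above about 1.7 are candidates, provided they lie among tyrosine hydroxylase-positive neurons. This provisional boundary assumes glass electrodes and 0.3–3 kHz filtering, so look for a gap in your own ratios before adopting it.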